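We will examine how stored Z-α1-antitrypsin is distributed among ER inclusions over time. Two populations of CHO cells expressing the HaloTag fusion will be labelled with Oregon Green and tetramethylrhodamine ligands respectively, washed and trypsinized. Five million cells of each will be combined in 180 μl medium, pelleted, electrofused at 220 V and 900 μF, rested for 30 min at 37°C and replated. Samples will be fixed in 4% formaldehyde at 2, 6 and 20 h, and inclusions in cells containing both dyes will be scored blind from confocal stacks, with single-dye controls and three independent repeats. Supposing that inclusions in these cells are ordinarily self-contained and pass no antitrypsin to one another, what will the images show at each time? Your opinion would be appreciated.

A stored antitrypsin molecule acquires a covalent dye, then stays inside its inclusion while the cell is detached, pelleted and pulsed. Fusion places it in a shared cytoplasm, but still behind an ER membrane.

Could the pulse fuse inclusions too? Assuming a 4 mm cuvette, the field is about 550 V/cm. That induces roughly 0.6 V across the plasma membrane, but only around 0.1 V across an inclusion of 1 μm radius, even without shielding. Differently coloured inclusions also occupy separate cells at that moment. Calcium entry and rounding will stress the ER briefly, but are unlikely to merge the stores during recovery.

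Meanwhile, the cell keeps making unlabelled HaloTag protein, which could capture leftover ligand from its partner. To make inclusions convincingly two-coloured, this would have to label an appreciable fraction of the stored pool. Washing, trypsinization and resuspension remove free ligand, little protein is made during the 30-minute rest, and replating dilutes the remainder. Similarly, labelled protein still in the reticular ER could mix and enter newly forming inclusions, but would not recolour established, self-contained ones.

The fused cells should therefore contain separate green and red inclusions at 2, 6 and 20 h. They will probably lie in parental clusters at first and become more interspersed later, with confocal stacks distinguishing neighbours from true overlap. Signals may weaken by 20 h through turnover, and an occasional small or faintly dual-labelled inclusion may appear, but there should be no general progression to mixed colour.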